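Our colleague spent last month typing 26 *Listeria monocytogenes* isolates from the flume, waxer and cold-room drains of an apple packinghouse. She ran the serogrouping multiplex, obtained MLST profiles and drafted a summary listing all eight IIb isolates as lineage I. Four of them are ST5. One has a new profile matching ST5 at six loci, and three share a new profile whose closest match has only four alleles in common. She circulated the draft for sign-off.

The three isolates with no close relative stand out, because their lineage rests entirely on the multiplex. That assay calls IIb from ORF2819, which is present in some lineage III strains as well as in lineage I. Lineage III can account for a sizeable part of the population in an apple packinghouse, so the draft may overstate lineage I and miss another lineage altogether. Her bench work is not in question, and rerunning it would only detect the same gene again.

Five of the eight calls can stand. ST5 is an established lineage I type and requires no tree. The isolate sharing six alleles with it joins clonal complex 5 and can reasonably take the same lineage. The other three represent a singleton, meaning a type separated from all known STs by at least two loci.

Before sign-off, she should change those three entries to "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)." Next, she should gather references covering lineages I, II, III and IV and place the singleton among them by neighbor joining. Core-genome MLST allele differences are preferable if genomes are available. Otherwise, an alignment of the seven concatenated MLST sequences is a standard alternative and needs no more bench work.

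If the singleton sits clearly with one set of references, she should assign that lineage. If its position is weakly supported or changes from locus to locus, she should sequence the genome. Finally, she should check the placement against the multiplex. Should it fall in lineage III, the summary must say so, with IIb retained as a separate observation and no serotype deduced from it.

She should not relabel the three in advance. IIb usually does indicate lineage I, an unfamiliar profile is no proof of lineage III, and too little is known about this mismatch to put odds on it. Her own tree should supply the answer.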